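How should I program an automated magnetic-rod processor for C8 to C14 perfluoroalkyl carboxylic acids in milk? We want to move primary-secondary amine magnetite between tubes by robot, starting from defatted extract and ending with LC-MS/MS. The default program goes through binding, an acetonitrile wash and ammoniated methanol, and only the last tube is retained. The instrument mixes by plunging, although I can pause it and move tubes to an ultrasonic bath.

Change which tube you keep. When these particles are loaded from defatted milk extract at pH 6, brief sonication in plain acetone elutes long-chain PFAS without base. Acetonitrile and methanol also release them, so your default wash may carry off analyte. Whether mixing without sonication does so is not established, which means you can neither assume that wash is empty nor count on plunging to elute.

Keep fluoropolymers out of the sample path and build the run around these steps.

1. Give 2 g of milk its labelled standards, then extract using 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. Spin it down, chill the supernatant for an hour at −20 °C, and remove the fat by filtration.
3. Make a twentyfold aqueous dilution of 1 mL and bring it to pH 6.
4. Vortex for 10 minutes with 20 mg of particles, then collect them magnetically. Don't leave tubes queuing, as contact beyond 15 minutes lowers recovery.
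5. Transfer the particles to 2 mL of acetone and pause for 30 seconds of sonication.
6. Lift the particles out, filter the acetone through 0.22 µm nylon, evaporate it, and reconstitute in 200 µL of methanol.

Routine batches need blanks and spiked milk, and the manual procedure gives corrected recoveries of about 80–120%. That doesn't prove complete release, because the labels correct for losses.

Since your robot changes the handling, first run spiked milk and a blank while saving every tube, including the binding liquid, any wash and a final basic eluate. Add labelled standards only to the collected fractions. Compare each with the spike, accounting for the share of extract loaded.

If much is absent or never bound, track that down first. If a wash or the basic tube contains much, analyse it as well. Otherwise, send only the acetone for analysis.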